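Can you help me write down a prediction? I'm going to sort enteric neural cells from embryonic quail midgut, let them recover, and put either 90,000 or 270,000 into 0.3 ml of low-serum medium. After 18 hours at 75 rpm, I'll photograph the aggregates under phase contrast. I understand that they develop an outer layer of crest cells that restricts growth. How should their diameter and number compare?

You are changing the concentration of building blocks in a system that chooses how many structures to build. It's tempting to predict bigger structures from more collisions, or identical ones from the growth restriction. Both arguments overlook how many get started. A crowded suspension may produce a burst of small clusters that take up all the loose material and afterwards combine poorly.

Here the crest cell layer could be what hinders combining. The layer has experimental support, although its role in the response to density hasn't been tested. The response itself has to be learned by observation: diameter is roughly steady from 0.17 to 0.5 million cells/ml, lower by about 0.67 million and lower again at 1.0 million. Your tubes work out at 0.3 and 0.9 million, so either tempting argument would overestimate size and underestimate number in the denser one.

Predict smaller aggregates there, and more than three times as many. Because division is negligible, the count ratio is three times the mean cubed diameter in the sparse tube divided by that in the dense tube, given equal incorporation and packing. Purely as an illustration, a 20% fall in diameter would mean about six times the number. Find your actual fall by sizing at least 50 aggregates per condition at 20×, and tile whole samples for totals. If diameter falls but number no more than triples, look for dead or unincorporated cells.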